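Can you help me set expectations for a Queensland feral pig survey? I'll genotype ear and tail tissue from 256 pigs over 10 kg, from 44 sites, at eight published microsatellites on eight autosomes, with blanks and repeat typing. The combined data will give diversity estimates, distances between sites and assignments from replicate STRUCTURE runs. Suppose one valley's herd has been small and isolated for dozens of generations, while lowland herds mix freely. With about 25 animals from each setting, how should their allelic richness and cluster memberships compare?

A small, closed herd loses alleles by drift, rare ones first, while mixing keeps replenishing them in the lowlands. As a rough illustration, an effective size of 25 for 36 generations would remove about half the original heterozygosity, and mutation would replace very little. The surviving alleles would also shift in frequency, giving STRUCTURE a strong signal.

One concern is that associations between loci could make the same information count twice. Your markers are on separate autosomes, so there is no physical linkage and old associations halve with each generation of random mating. Drift maintains some, but at that effective size the expected r² is only roughly 0.01 to 0.02, below the approximately 0.04 produced by sampling 25 animals. That is far too little to make your markers redundant. Associations caused by pooling distinct herds are part of the signal STRUCTURE uses, and allelic richness is calculated locus by locus anyway.

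Sampling a single sounder could also exaggerate the valley's distinctiveness through close relatives. One or two litters would have to dominate the sample to mislead you much, and dozens of generations of isolation should produce the contrast regardless.

Expect clearly lower allelic richness in the valley, perhaps roughly two to four alleles per locus against five to eight in the lowlands, rarefied to the same sample size. Valley pigs should form their own cluster with high membership, often around 0.9 or above. Lowland pigs should share one broad cluster, or show mixed memberships at higher K with little relation to site. Eight microsatellites and 25 animals per setting should be enough to show that difference.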